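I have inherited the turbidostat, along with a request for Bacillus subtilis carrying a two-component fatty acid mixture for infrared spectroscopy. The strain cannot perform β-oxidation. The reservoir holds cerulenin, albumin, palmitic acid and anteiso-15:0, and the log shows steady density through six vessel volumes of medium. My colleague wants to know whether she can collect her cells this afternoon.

The usual answer comes from the washout formula, which overlooks any chains the cells are still making. Six volumes give exp(−6), or about 0.25% inherited material, but that is the best I could hope for. It represents only about nine doublings. In serial culture, clearance and adaptation can take 22–35 doublings, equivalent to five to eight 1:20 passages or roughly 15–24 vessel volumes. Support for that range is narrow and comes from heavy-water medium, so I will use it only to budget supplies.

I will draw cells now and every three volumes, the equivalent of one passage, and run their fatty acid methyl esters on the GC/MS. Iso-branched chains and anteiso-17:0 are my markers because the reservoir contains neither. Each time, I will also put washed cells into cerulenin medium without fatty acids. If they grow, inhibition has failed. If they do not, slight synthesis is still possible.

She can collect when the markers drop below her tolerance. Should they level off, I will recheck the cerulenin.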